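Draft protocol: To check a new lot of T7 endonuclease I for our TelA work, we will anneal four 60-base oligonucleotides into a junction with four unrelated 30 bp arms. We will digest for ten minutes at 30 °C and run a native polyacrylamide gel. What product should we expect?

Comments: Predicting fragments from a standard model is safe only for substrates that the model covers. Junctions made by hyperactive TelA at inverted repeats fall outside it, giving mainly single arms, sometimes even with an asymmetric centre. Their symmetry is the suspected reason. Your arms share no sequence, however, so this is the ordinary asymmetric junction of the textbooks. Cuts in two opposing strands should leave nicked duplexes of two arms each.

1. Anneal the strands and digest as drafted.
2. Load the digest beside untreated junction and a duplex ladder.
3. Accept the lot if the slow band converts to a product near 60 bp.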